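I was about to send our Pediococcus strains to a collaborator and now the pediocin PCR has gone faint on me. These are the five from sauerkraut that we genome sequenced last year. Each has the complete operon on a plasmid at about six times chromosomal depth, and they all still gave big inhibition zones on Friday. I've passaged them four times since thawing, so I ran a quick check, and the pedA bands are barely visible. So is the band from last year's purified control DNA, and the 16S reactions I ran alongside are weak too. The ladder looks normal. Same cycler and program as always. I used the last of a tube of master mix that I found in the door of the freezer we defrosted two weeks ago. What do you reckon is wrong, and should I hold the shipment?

My best bet is that the master mix has lost activity, probably from warming during the defrost or sitting in the freezer door. I wouldn't hold the shipment.

Plasmid loss wouldn't weaken the 16S reactions or the band from last year's purified DNA. Everything fading together points to a shared reagent, and the normal ladder largely clears the gel and stain. Friday's big inhibition zones also fit with the strains still making pediocin.

To confirm it, repeat pedA and 16S on the five strains with a fresh, properly stored tube of mix, including the control DNA and a no-template control. Thaw the mix completely, stir it well by flicking or inverting, and keep everything else the same. If the bands come back, you have your answer in an afternoon.

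If they don't, let the pattern guide you:

- If everything is still faint, make new primer dilutions with fresh water, especially if the working stocks went through the same defrost. Borrow mix from another freezer too, in case the whole box suffered. Try another cycler only after that.
- If the control recovers but both targets stay weak in the strains, try their templates at 1:10, since too many cells or carried-over medium can inhibit the reaction.
- If the control and 16S recover but pedA stays weak in one strain, restreak that one from the frozen stock and test a few colonies. That is the only result that would make me hold a strain back.

For the shipment, I'd use cultures grown straight from the frozen stocks if timing allows, simply as good practice with a plasmid-borne trait. MRS stabs travel well at ambient temperature for a few days. Ask your collaborator to freeze stocks in about 20% glycerol from the first culture, and tell them which indicator strain and assay conditions you use so they can check activity on arrival.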